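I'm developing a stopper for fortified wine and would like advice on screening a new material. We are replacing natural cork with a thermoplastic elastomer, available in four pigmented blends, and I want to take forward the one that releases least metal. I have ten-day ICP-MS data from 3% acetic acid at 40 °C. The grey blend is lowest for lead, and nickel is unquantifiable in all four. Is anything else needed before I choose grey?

Yes, put all four blends through 50% ethanol first. It can extract far more lead from an elastomer than acid does, and can reveal nickel that acid missed. The difference varies with formulation, so grey could drop from first place to a failure. There is too little evidence to offer a conversion factor.

Set up new replicates in both liquids, using polypropylene tubes and 2 mL per cm² of total surface, cut faces included. Allow ten days at 40 °C, with matching blanks and a quantification limit for each liquid. Afterwards add ruthenium as internal standard, make a tenfold dilution in 3.5% nitric acid, and expel the ethanol with 90 minutes of sonication at 70 °C. Bring the samples back to volume before measuring.

Score each blend on its higher result for every element, expecting acid usually to govern zinc and aluminium. Compare those scores with the limits and rank the blends that pass, retesting any near the line. If your preferred blend fails, confirm that in the wine before abandoning it.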